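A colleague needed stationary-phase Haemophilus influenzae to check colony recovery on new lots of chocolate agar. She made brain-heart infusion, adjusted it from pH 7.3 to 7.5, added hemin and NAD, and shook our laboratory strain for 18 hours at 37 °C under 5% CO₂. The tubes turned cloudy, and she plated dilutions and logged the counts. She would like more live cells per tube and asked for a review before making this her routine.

Keeping broth near the growth optimum is customary, but the best pH for growth need not leave the most survivors next morning. Her cultures turn acidic as they grow and then sit in that medium for hours. Cloudiness hides any losses, because dead cells scatter light too.

She should try a far larger adjustment. H. influenzae grows well when started at pH 9.0, and she can expect about a fourfold gain in viable count over pH 7.5, probably because the base neutralizes acidic waste.

After autoclaving and cooling the broth, she should bring it to 9.0 with 1 M NaOH and filter-sterilize it. Hemin (10 µg/ml) and alkali-sensitive NAD (2 µg/ml) go in at the last moment.

The benefit is not established across strains, so she should inoculate pH 7.5, 8.5 and 9.0 broths equally on three separate days. At 18 hours she should read the final pH, plate dilutions and adopt the start with the most CFU/ml. Her protocol should exclude ornithine-supplemented broth, where strains with ornithine decarboxylase make their own alkali and can die off.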